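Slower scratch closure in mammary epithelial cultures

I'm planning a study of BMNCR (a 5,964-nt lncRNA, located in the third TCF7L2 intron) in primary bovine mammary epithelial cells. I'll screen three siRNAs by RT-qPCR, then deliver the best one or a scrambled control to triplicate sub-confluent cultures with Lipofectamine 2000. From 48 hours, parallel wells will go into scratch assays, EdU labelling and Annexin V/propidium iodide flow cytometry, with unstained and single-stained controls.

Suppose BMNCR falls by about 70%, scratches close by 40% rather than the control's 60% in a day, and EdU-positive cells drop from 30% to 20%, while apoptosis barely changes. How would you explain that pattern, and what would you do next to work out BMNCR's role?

Let's put the three readouts side by side. We have a third fewer cells in S phase, a third less closure and no extra death, which points towards reduced proliferation.

A scratch fills by both movement and division, so do we need a migration defect as well? As a rough estimate, if controls double daily and knockdown cuts that rate by a third, we get 1.6-fold growth instead of twofold, or 20% fewer cells. The preceding 48 hours may also leave a thinner monolayer at scratching. That could explain much of the closure difference, so we can't count the scratch as separate evidence about motility.

Next, is BMNCR responsible? We screened three siRNAs but phenotyped only one. Slower growth is a common off-target effect, easily of this size, and a scrambled control has a different seed sequence, so it can't exclude that.

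Then we draw the locus. BMNCR sits inside TCF7L2, a Wnt effector that itself influences proliferation. Could we be silencing the host directly? That is unlikely, because siRNAs act mainly in the cytoplasm and mature TCF7L2 mRNA lacks the intron. BMNCR could regulate its host, but that would be a mechanism worth pursuing.

Our likeliest reading is therefore that the knockdown slows proliferation without appreciably affecting survival, and that this contributes to slower closure. We would first reproduce the EdU result with a second effective siRNA or an antisense gapmer. We would then repeat the scratch at matched confluence with division blocked in both arms, using titrated mitomycin C, or track individual cells. If the difference disappears, proliferation explains it, and if it persists, we have a motility effect too. Finally, we would measure TCF7L2 mRNA, protein and a target such as AXIN2, localise BMNCR, and attempt rescue with an siRNA-resistant transcript.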